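A soil bacterium can pour out iron-binding compounds on glucose and make almost none on succinate. Other strains do well on succinate, so a screen using only that food can place an excellent producer at the bottom of the list.

Similarly, human glial progenitors yield few dopamine neurons in the conversion recipe used for fibroblasts. They do much better in another base medium without the usual chemical cocktail, possibly because they need less coaxing. Each poor score reflects the fit between candidate and recipe.

**Exercise**

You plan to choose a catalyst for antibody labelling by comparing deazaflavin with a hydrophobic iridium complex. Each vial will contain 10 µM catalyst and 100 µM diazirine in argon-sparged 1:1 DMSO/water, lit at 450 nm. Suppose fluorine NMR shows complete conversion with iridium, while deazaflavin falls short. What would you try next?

**Solution**

One recipe is serving contestants with different needs, so whichever is further from its preferred conditions will look worse than it is. The catalysts correspond to the strains or cell types, and the solvent to their medium. Since this solvent accommodates iridium, rejecting deazaflavin would be premature.

Its particular difficulty is chemical. When lit, deazaflavin oxidises DMSO to dimethyl sulfone, hastening its own destruction. Repeat its reaction in 980 µL of phosphate-buffered saline, pH 7.4, adding 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO. This 2% carryover is tolerated. Sparge for ten minutes and compare conversion at 1, 2, 5 and 15 minutes with iridium in the original mixture. Expect deazaflavin to finish within roughly five minutes.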